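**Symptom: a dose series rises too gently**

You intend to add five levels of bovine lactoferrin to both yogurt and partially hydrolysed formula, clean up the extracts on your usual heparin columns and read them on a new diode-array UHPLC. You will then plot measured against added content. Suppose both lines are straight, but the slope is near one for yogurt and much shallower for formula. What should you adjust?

**Likely cause:** Suspect the preparation. Whatever the detector, one pH 8 phosphate extraction delivers only about half the added lactoferrin from some partially hydrolysed formulas, while yogurt extracts well. This varies between labs, so check your formula.

**Action:** Extract spiked and unspiked triplicates twice in warm 200 mM phosphate, pH 8. Express their difference as a percentage of the addition, and accept 90–110%. Under 90%, rerun the formula series using 200 mM phosphate at pH 6.0, supplemented with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20.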